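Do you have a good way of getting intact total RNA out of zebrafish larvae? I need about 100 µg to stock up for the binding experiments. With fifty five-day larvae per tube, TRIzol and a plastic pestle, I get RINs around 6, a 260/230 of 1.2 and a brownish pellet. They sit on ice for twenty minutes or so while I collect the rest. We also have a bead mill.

Use the bead mill and shorten the wait. Slow, incomplete lysis is the likeliest cause of your RINs, since larvae slip past a pestle. The brown is probably melanin, and the low 260/230 suggests guanidine or phenol carryover.

1. Keep larvae in warm medium until needed. Anaesthetise one batch of fifty, remove all liquid and immediately add 1 mL TRIzol, or snap-freeze.
2. Mill straight away with 0.5 to 1 mm zirconia beads for two or three 30-second bursts, cooling between them, until no bodies remain.
3. Spin at 12,000 g for 10 minutes at 4 °C and transfer the supernatant, leaving the pigment behind.
4. Add 200 µL chloroform, shake and spin for 15 minutes. Take only about 400 µL of the aqueous phase and repeat with an equal volume of chloroform.
5. Precipitate with an equal volume of isopropanol, wash twice with 75% ethanol and dry briefly.
6. Treat with DNase and clean up on a silica column, checking its capacity and using a protocol that retains small RNAs if you need them.

Budget roughly ten tubes, but try two first to establish the yield, aiming for a RIN above 8 and a 260/230 near 2. If degradation persists, drop to 25 larvae per tube. If colour remains, use a PCR inhibitor removal column. Check each prep before pooling, and store single-use aliquots at −80 °C.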